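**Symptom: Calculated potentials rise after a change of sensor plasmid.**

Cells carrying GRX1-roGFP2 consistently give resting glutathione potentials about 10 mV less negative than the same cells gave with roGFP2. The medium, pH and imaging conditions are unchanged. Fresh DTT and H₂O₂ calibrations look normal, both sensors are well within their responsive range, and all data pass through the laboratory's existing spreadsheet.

The usual practice is to keep −280 mV as the midpoint for both sensors, which overlooks that fusing a catalyst to a protein also changes that protein. N-terminal GRX1 can lower roGFP2's midpoint by roughly 10 mV, making converted potentials appear too oxidizing.

Enter −290 mV for the fusion and recalculate, or subtract 10 mV from its existing results. Because this figure is not firmly established, confirm it by titrating both purified proteins in parallel against reduced/oxidized DTT at pH 7.0. Record each construct's midpoint alongside its results.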